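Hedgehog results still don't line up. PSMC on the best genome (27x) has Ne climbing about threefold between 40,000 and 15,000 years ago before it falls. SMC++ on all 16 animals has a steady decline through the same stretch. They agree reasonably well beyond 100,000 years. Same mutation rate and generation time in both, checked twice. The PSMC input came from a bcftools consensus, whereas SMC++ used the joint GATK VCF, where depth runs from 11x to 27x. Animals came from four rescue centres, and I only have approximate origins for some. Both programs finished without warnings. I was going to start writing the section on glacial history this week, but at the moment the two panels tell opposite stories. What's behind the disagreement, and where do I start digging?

My best bet is population structure. PSMC describes one animal's ancestry, while SMC++ treats your 16 as one population, and hedgehogs have deeply divided refugial lineages. Mixed ancestry in the 27x animal could produce a hump without any growth, while pooling populations distorts the frequency spectrum SMC++ uses.

Start with a PCA and relatedness check, then run PSMC on the other animals above about 18x. If the hump belongs to one animal or cluster, rerun SMC++ within genetic groups, dropping close relatives and admixed animals. Rescue centre is a poor proxy for origin. Also run SMC++ with the 27x animal as the distinguished individual, for the closest comparison.

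Next most likely is the input processing. At 11x you lose heterozygotes, particularly singletons, which can mimic decline. Plot heterozygosity against depth, and if they correlate, repeat with the best-covered animals. Check the mask too: vcf2smc treats sites absent from the VCF as homozygous reference, so unmasked, uncallable regions silently become runs of homozygosity and depress recent Ne. Supply those regions with --mask. Then rebuild the PSMC input from the GATK calls with the same mask. If the hump vanishes, calling or filtering was responsible.

The third candidate is the fitting. If PSMC's hump is mostly one step, compare "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6" and keep the least spiky, since either merging or splitting that first block can generate false recent peaks. SMC++ can also smooth away a real hump, so try more knots and weaker regularisation. Bootstrap both, as the disagreement may be smaller than it looks.

You can write the history beyond 100,000 years now. If the conflict survives these checks, I would give more weight to SMC++ within one well-covered group towards 15,000 years, where PSMC is weak, but show both and describe the glacial trajectory as unresolved.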